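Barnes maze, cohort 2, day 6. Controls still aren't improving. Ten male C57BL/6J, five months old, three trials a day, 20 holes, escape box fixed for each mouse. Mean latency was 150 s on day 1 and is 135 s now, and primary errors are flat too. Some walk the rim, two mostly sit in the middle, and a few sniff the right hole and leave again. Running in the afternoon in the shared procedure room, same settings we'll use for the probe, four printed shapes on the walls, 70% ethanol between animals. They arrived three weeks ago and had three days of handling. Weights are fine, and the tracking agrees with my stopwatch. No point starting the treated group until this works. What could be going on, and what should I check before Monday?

Most likely the mice have too little reason to leave the platform. Sitting in the middle and leaving the correct hole both suggest weak motivation, and you don't mention bright light. I'd check these in order:

- The platform may be too comfortable. Measure light at the surface and aim for an even 800 to 1,200 lux, since ordinary room lighting is often only 300 to 500. If that isn't enough, add a fan or roughly 80 dB white noise, protocol permitting, and switch it off on entry.
- The box may be unappealing. Make sure it is dark, steady, easy to step into and free of ethanol fumes. Add some home bedding, give each mouse two minutes of habituation inside, and allow a minute there after every trial, guiding in any that time out.
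- They may be frightened. Check the videos of the two sitters, since grooming and looking around suggest indifference, while rigid freezing suggests fear. Freezers need more tunnel or cup handling and a quiet room, so skip the noise for them.
- The cues may be inadequate. Look from platform height, replace small printouts with bold shapes or objects around 50 cm across, and keep the furniture and your own position fixed. Book the room to yourself if you can.

Before Monday, rescore the videos for latency to the first target visit. If that has fallen, entering the box is much of the problem, although flat primary errors suggest little spatial learning yet. Then try three or four mice, ideally spares, for two days with brighter light and the improved box. Prompt entry and latencies heading below a minute would be encouraging. If they enter readily but still search hole by hole after several more days, work on the cues.

Hold off on the probe, and once the settings work, run the treated group alongside fresh controls, because this cohort now has a different training history.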